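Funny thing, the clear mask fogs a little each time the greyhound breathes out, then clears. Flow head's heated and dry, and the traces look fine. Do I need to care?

No, that's normal. Warm, humid breath condenses on the cooler mask, and the next breath of drier room air clears it. With a heated, dry flow head and good traces, it isn't affecting your measurements in any way that matters.

Just wipe the mask dry between runs, and if droplets build up in a long session, keep the flow head slightly above the mask so that they can't run into it.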